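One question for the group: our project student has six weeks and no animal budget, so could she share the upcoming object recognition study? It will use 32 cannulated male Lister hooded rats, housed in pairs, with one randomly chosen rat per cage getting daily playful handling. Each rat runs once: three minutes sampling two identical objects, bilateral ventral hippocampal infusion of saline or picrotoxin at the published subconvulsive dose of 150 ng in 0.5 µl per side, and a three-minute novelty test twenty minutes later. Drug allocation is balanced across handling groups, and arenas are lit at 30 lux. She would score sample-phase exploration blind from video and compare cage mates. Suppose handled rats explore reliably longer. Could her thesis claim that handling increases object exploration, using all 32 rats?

The obvious worry is that picrotoxin could change exploration, restricting the comparison to saline rats. However, sampling ends before the infusion, and each rat runs only once, so neither an acute drug effect nor carryover can reach the behaviour being scored. Cannulation is common to both groups, as is the dim lighting, so these define the conditions of the result without confounding it.

Pair housing deserves more thought, because a handled rat might influence its partner. Any shared benefit would tend to shrink the difference, however, and random assignment within cages protects against systematic differences in dominance or temperament. Cage mates are not independent, but the planned comparison accommodates that by treating the 32 rats as 16 pairs. A sample of that size could miss a small effect, but the question supposes that a reliable one has been found, and blind scoring guards against the student's expectations producing it.

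Handled rats might also explore longer because they are less anxious or less disturbed by being carried to the arena. That would be a route by which handling increases exploration, so it leaves the proposed claim intact. It would matter for a claim about curiosity or memory, or about playfulness as opposed to ordinary handling, but her sentence asserts none of these.

None of these objections undermines a randomised manipulation with a blindly scored outcome recorded before drug treatment. With high confidence, she can share the study, use all 32 rats in the planned cage mate comparison, and conclude that handling increased object exploration under these test conditions.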